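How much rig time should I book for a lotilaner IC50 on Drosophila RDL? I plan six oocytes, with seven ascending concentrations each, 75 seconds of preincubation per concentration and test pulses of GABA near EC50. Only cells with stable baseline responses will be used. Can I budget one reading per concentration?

People will mention rundown, but your baseline requirement screens out drifting cells. A single reading after a wait does raise another question, since delays can hide early behaviour. Strong and weak T cell receptors can look alike overnight because the weaker one's activation signal catches up.

That is a problem when the late value stands in for an early one. With lotilaner, it would hide a first peak of about 130% of control when drug and low GABA reach unexposed receptors together. You, however, want potency after preincubation, where no overshoot is expected, and yours is the standard way to measure it.

So budget one reading per concentration. Your preincubations total just under nine minutes per cell, to which you should add mounting, baseline, test pulses and washes. Normalize to each cell's control response and fit the inhibition curve as usual.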